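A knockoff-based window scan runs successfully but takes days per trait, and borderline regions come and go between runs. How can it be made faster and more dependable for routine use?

Generate several knockoffs once, store them, and reuse them for every trait. They depend only on genotypes, and their random draw is the likeliest reason borderline regions come and go. Five copies with a proper multiple knockoff filter, as in KnockoffScreen, are a good start.

Profile one chromosome before rewriting anything. If generation dominates, replace haplotype model fitting with a sequential regression generator using nearby variants. If testing dominates, fit the null model once per trait, calculate variant scores once, and reuse them across overlapping windows. Use analytic p-values with Cauchy combination instead of permutations. If reading dominates, convert the VCFs to GDS or sparse matrices. Run chunks of a few megabases as array jobs with about 100 kb of flanking sequence, then apply one genome-wide threshold.

For dependability, fix the software versions and give each chunk a recorded seed. Two identical runs should then agree, and any difference points to the pipeline. A fixed seed only makes the result repeatable, so also measure sensitivity on one trait with about ten independent draws. If the list still moves too much, try ten copies or derandomised knockoffs, which average e-values across runs at some cost in power.

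Before routine use, check your generator and score together on simulated traits with known causal variants. Hidden Markov model knockoffs scored by marginal window p-values can exceed the target FDR even for common variants, which is another reason to prefer sequential regression.

Report q-values so that borderline regions are visible, and avoid taking the union of runs, which loses FDR control.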